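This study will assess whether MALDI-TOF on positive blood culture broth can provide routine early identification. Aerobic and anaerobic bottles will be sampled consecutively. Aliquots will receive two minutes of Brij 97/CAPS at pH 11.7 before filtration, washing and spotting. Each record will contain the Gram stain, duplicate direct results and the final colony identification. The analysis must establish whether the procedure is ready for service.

The primary outcome will be agreement per species, with unidentified bottles kept in the denominator. Pooling, even by Gram reaction, could conceal complete failures. Thick-walled Cutibacterium acnes can go undetected, as Neisseria meningitidis often does, reportedly through lysis in the buffer and subsequent filtration loss.

Since the evidence is slight and inconsistent across laboratories, every priority species will also be tested here in seeded bottles with blood. Escherichia coli will control for processing, and colony spectra will exclude database gaps. Species that repeatedly fail will be assigned to identification from untreated subcultures.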